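When you make E. coli extract for cell-free protein synthesis, run-off improves over-sonicated lysate. The usual practice is to decide on run-off by strain, skip it for T7 expression in BL21 Star (DE3), and assume that further warmth cannot help an overheated lysate. But after sonication at about 1,070 J/ml, extract makes more protein with run-off than without it, even in that strain.

If you have over-sonicated, incubate the clarified lysate at 37°C for 1 hour, spin it again at 12,000 RCF for 10 minutes at 4°C, and freeze the supernatant. This raises yield, though full recovery isn't established.

One guess is that excess sonication releases interfering mRNA, genomic DNA and debris, which run-off degrades or removes. Alternatively, the second spin alone might clear debris or aggregated protein, making the incubation unnecessary. Doing both steps covers either explanation.

The gain holds for BL21 Star (DE3) and Rosetta-gami B (DE3) pLacI, harvested in exponential or stationary phase and expressing sfGFP or human filaggrin from T7 plasmids. The energies here apply to 1 ml of suspension sonicated on ice in 10-second pulses. Whether the gain extends to other energies, larger volumes, K-12 strains, native promoters or linear templates isn't established.

At moderate energy, the usual approach is still generally right. For routine preparations, sonicate at about 540 J/ml and skip run-off. This gives high yields in general and the best filaggrin yield in both strains. Without run-off, extract made at 540 J/ml outperforms extract made at about 270 or 1,070 J/ml. Strain and protein still matter, however. In Rosetta-gami extract, run-off raises sfGFP yield at all three energies, so include it for that pairing.

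For a new target, start by screening lysis energy and run-off together, using the protein you actually want. Include about 540 and 1,070 J/ml, and split each clarified lysate three ways. Freeze one portion directly, give another only the second spin, and give the third the full run-off.

Then decide from the yields. If run-off helps at both energies, use it routinely, and if it helps at neither, skip it. If the spin alone gives the same gain, drop the incubation. If run-off helps only at the high energy, adopt that combination only if it reproducibly beats the lower-energy extract. Otherwise, sonicate at the lower energy and keep run-off for salvaging over-sonicated batches.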